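A hasty reader takes the commonest clone from a plant's amplified transcripts for the gene's main product. Yet where a first exon is duplicated, a minor transcript can win every time, probably because its leader amplifies more easily. Changing the primer can reverse the majority.

Equal inputs mislead too. Clone a balanced pool of synthetic DNA into bacteria, and many designs can emerge rare or missing, for unresolved reasons. Picking more colonies helps little. In both cases, the tally partly measures recovery.

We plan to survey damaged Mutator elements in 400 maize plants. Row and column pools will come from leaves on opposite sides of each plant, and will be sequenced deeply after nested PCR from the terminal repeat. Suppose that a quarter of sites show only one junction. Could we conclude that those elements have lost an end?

We could not, because absence is being inferred after unlike sequences have been copied together. Small handicaps compound with every cycle, and deeper reading merely resamples the outcome. Junctions correspond here to the competing transcripts or designs, so damage would be overestimated.

With this protocol, expect about a quarter of sites to be one-ended anyway, probably because each junction has its own repeat variant and flank. Recovery varies enormously between junctions, but repeats across pools for a given insertion.

1. Shift reverse-read starts eight bases left, and sum both ends.
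2. Normalize for pool totals, and set a low floor from unrelated pools.
3. Call sites exceeding it in one row and one column germinal, without requiring both junctions or typical abundance.
4. Before calling an element damaged, sequence across it using locus-specific primers.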